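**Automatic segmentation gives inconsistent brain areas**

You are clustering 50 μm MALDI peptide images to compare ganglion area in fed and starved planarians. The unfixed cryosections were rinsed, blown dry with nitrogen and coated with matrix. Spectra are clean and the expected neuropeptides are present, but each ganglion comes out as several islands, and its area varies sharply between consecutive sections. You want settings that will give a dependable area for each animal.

**Likely cause.** The sections may have cracked during drying. Photograph a fresh section before rinsing and again once dry, and inspect the imaged sections for fissures between the islands. If the tissue is continuous, examine matrix coverage and clustering settings instead.

**Why simple fixes fail.** Smoothing joins the islands but cannot recover their original area. Switching to a desiccator also fails, because any evaporating rinse exerts capillary pressure, the suspected source of the damage. That pressure is approximately 2γ/r for surface tension γ and pore radius r, and it reaches several atmospheres in very fine pores.

**Remedy.** Prepare new sections from both groups by supercritical drying, which avoids a liquid–gas interface.

1. Give each section 10 s in ice-cold 150 mM ammonium acetate, directly followed by 30 s in pure isopropanol.
2. Place it under isopropanol, about 10 ml, in a critical point dryer. Never let it dry first, since the cycle cannot close existing cracks.
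3. Introduce bone-dry liquid CO₂ at low flow for 90 s and normal flow for 30 s.
4. Flush with liquid CO₂ for 4 min. Instruments differ, so continue if solvent remains.
5. Maintain more than 1200 psi and more than 31 °C for 4 min.
6. Lower the pressure slowly to 550 psi, heating to prevent condensation, and then vent.
7. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation.
8. Incubate for 225 s at 85 °C in a humidity chamber holding 1 ml of 5% acetic acid.

**Before measuring again.** This treatment reduces cracking, but the improvement has not been quantified and pieces can still be lost. Repeat the photographic check, make sure the spectra remain clean, and compare the neuropeptide clusters with nuclear-stained sections. Then segment intact sections from matched depths, using identical settings for both groups.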